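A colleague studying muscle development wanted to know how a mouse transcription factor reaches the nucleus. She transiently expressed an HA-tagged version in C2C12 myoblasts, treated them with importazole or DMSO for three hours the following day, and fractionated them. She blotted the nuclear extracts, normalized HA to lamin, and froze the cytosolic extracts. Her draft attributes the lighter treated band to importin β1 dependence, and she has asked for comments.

The draft needs to exclude the possibility that treated myoblasts just contain less of the factor. Importazole can cut the abundance of plasmid-expressed proteins this quickly, and lamin is too long-lived to be a dependable warning. That effect rests on narrow evidence from HeLa cells, with differing results elsewhere, so she should test for it in myoblasts.

The essential addition is a parallel transfection with an HA-tagged protein that stays outside the nucleus, using the same promoter. It provides a nuclear background level and an estimate of general loss from the cytosol. Because the drug may affect the two proteins differently, she should also blot whole lysates of each, with and without treatment.

She should then measure both compartments, normalizing cytosolic HA to GAPDH, and calculate (treated nuclear / DMSO nuclear) divided by (treated cytosolic / DMSO cytosolic). Her claim is supported if this stays below one in three or more independent experiments, with nuclear HA above background and no comparable nuclear drop in the control. A somewhat lighter cytosolic band would still fit. If both compartments fade in proportion, she has shown only reduced abundance.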